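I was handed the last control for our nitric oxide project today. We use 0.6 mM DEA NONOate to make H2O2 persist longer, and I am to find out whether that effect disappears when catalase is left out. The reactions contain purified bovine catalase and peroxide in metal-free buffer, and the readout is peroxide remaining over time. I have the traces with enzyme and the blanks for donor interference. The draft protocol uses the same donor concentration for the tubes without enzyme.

Does removing catalase mean I need a lower donor dose? It would if I were measuring killing in a catalase mutant. There, a little NO sensitizes cells by blocking respiration, while excess NO protects them and can hide that second pathway. But my tubes hold one purified enzyme in metal-free buffer. They have no respiration or iron-driven cell damage, so those opposing effects cannot arise.

I will keep 0.6 mM, run reactions with and without donor and enzyme, and compare decay rates. If the donor matters only when catalase is present, I will attribute its effect to catalase inhibition.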